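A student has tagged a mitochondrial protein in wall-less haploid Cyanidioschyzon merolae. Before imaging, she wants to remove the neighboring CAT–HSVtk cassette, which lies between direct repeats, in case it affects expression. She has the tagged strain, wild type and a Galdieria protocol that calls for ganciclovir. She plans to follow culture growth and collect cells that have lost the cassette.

**1. Which drug should she start with, and why?**

She should choose 5-fluoro-2′-deoxyuridine (5-FdU), which HSVtk converts into a lethal inhibitor of thymidylate synthase. Removal with this drug works in Cyanidiococcus and C. merolae. Success with ganciclovir in Galdieria is no guarantee elsewhere: it hardly restrains marker-bearing Cyanidiococcus, leaving rare recombinants outnumbered.

**2. How should she set the dose?**

The starting value, 10 µg/mL, comes from one Cyanidiococcus background and needs confirming in her species. She should grow both strains in chloramphenicol-free acidic medium with no drug and with twofold steps around that value. A suitable dose kills most tagged cells by day 7 while wild type lives. If she sees only slowing at every dose, she should try another HSVtk substrate.

**3. What should she do once the tagged culture looks dead?**

She should continue incubating, taking day 21 as a rough guide for regrowth, and then isolate clones. Because HSVtk mutants can also survive, she must verify excision with flanking and cassette-specific PCR and show that chloramphenicol sensitivity has returned.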